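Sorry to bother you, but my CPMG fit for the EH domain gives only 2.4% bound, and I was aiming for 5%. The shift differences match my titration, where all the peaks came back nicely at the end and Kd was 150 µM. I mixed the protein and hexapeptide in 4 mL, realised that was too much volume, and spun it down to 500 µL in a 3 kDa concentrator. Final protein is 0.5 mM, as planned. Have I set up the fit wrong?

Your fit is probably right, and the missing peptide went through the concentrator. A free hexapeptide passes easily through a 3 kDa membrane. In 4 mL, your protein was only about 63 µM, so with a Kd of 150 µM, roughly 70% of the peptide was unbound. Spinning down to 500 µL should then leave about 40% of the total, giving around 2% bound protein, close to your 2.4%. The agreement with your titration shifts is also good evidence that the fit is behaving.

You can fix this in the same tube. At 0.5 mM protein, 5% occupancy needs about 33 µM total peptide, of which 25 µM is bound and 8 µM is free. Your fitted occupancy implies that you have about 16 µM, so add another 17 µM. For 500 µL, that is 4.3 µL of a 2 mM stock, made in the same buffer with its pH checked, since synthetic peptides often carry residual acid. The dispersion amplitudes should roughly double while the exchange rate barely changes, and you can check the amplitudes with just the reference and the lowest and highest CPMG frequencies.

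If you kept the flow-through, LC-MS should find the peptide there at roughly 3 µM. Should the top-up give much less than expected, measure the stock concentration by quantitative NMR, because counterions and water make weighed peptide less concentrated than it looks.

Keep the dataset you already have. If the curves are well defined, the off-rate is still valid, provided you let the bound fraction float and don't use the nominal peptide concentration to calculate the on-rate. You can get that from the off-rate divided by Kd instead. Fitting the data from before and after the top-up together, with a shared off-rate and shift differences but separate populations, will give you a stronger result than the single run you planned.

Next time, concentrate the protein first and add the peptide last.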